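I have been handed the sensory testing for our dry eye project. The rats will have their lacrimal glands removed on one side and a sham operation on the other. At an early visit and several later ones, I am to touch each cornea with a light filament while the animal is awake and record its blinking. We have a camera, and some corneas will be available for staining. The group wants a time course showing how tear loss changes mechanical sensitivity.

Most people would start by ticking off every touch that comes with a blink. I can see how that could give me the wrong sign at the early visit. Around a week after excision, an eye can blink less than its control while being pressed, yet often blink as the filament lifts. One tally would make that reduced response look like hypersensitivity.

I therefore need the tip and lids visible together. I will make ten central presses per eye, starting with a one-second hold and a half-second window after removal. Neither timing is validated, so I will settle both on blinded pilot footage, keeping the window short enough that spontaneous blinks seldom enter it.

For every press, I will find first contact and the frame where the tip comes off. Closure beginning within that span counts as a pressure blink, even when it pushes the filament off. A new closure in the following window counts as a release blink. A timer started at contact cannot reliably make this distinction.

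Each application then becomes pressure only, release only, both, or neither. With N valid applications, my main score is 100 × (pressure only + both) / N. My release-only score is 100 × release only / N, and adding the two gives the combined score. All three belong on the time course.

I want sham eyes responding about half the time, and I need matching unstimulated windows because dry eyes blink more unprompted. Neither spontaneous blinking nor capsaicin responses can validate my score, since both can rise while it falls.

If pressure responses drop while the combined score climbs, I will report reduced pressure responses with increased release blinking and examine epithelial nerve density. Support for this pattern is slim, its link to nerve loss is only correlational, and I cannot assign a cause to release blinks.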